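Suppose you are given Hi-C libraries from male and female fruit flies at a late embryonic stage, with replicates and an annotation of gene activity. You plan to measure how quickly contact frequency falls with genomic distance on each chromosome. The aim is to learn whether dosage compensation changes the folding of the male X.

**What should you expect once coverage is equal?**

Contacts will still fall off more slowly on the male X than on the autosomes, with a log-log slope about 0.1 less negative across roughly 50–400 kb. The female X has no such shift.

**Why can't that remainder simply be credited to compensation?**

The male X also lacks a homolog to pair with, which probably contributes. Compensation could account for much or all of the shift, but equalizing reads cannot separate two properties of the same chromosome.

**How should you analyse the libraries?**

Downsample raw reads to equal coverage, bin at 25 kb, and balance each chromosome alone without its first two diagonals. For active and inactive chromatin separately, fit log P = a + b log s over 50–375 kb, where P is the median signal at separation s. Compare the male X with the autosomes and the female X. If only active chromatin differs beyond replicate variation, investigate activity first. If both states differ, perturb pairing or compensation alone before naming a cause.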